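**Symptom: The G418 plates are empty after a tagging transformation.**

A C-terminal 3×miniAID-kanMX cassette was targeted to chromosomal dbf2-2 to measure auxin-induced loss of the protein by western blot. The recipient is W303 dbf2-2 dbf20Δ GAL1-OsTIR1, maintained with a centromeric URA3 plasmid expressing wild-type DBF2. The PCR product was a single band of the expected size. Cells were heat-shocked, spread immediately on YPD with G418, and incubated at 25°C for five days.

Empty plates like these commonly arise when cells meet G418 before they have expressed the resistance gene, or when too few take up DNA. Immediate plating makes the missing recovery period the first suspect.

The tag itself is lethal when dbf2-2 is the only source of Dbf2-type activity. In that setting, even a single uninduced miniAID repeat kills, and CDC14-TAB6-1 has to be introduced before tagging. Here the plasmid supplies wild-type Dbf2, so that explanation does not apply. Repeat the ordinary transformation with the same cassette.

1. Grow the recipient to mid-log phase at 25°C without uracil to retain the plasmid.
2. Transform it alongside a no-DNA sample and a kanMX control known to work.
3. Let the cells recover in YPD for three to four hours at 25°C before plating on G418.
4. Confirm that colonies remain Ura-positive. Use PCR and sequencing to show that the tag entered chromosomal dbf2-2, since the plasmid copy may also be a target.

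If the positive control also fails, replace the transformation reagents and check the plates. Keep the plasmid under selection during the degradation time course.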